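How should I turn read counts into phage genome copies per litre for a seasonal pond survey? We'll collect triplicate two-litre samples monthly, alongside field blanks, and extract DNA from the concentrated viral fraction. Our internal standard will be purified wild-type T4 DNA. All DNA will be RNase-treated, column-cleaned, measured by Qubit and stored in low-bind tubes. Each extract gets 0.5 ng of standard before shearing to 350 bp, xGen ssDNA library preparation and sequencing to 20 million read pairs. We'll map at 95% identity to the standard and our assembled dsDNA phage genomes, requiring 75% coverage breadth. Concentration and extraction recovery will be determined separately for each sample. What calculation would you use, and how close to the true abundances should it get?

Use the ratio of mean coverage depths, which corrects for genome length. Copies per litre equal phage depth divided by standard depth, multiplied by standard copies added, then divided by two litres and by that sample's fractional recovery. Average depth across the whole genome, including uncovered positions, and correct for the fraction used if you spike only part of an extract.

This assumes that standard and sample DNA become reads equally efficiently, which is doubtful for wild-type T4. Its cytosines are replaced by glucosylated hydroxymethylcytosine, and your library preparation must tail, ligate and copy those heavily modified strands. Before assigning a direction to the error, I should ask which other steps depend on that chemistry. The Qubit reading does, because it infers mass from dye fluorescence, and every abundance scales with that mass.

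Here limited experimental evidence on T4 has to supply what principles cannot. Its DNA tends to read about threefold low by Qubit, possibly because the modification hinders the dye, yet it enters xGen libraries reasonably well. A nominal 0.5 ng therefore yields too many standard reads, and your phages would probably be underestimated two- to threefold.

Measure the clean, concentrated T4 stock by both absorbance and Qubit, alongside unmodified DNA. A much higher absorbance-to-Qubit ratio for T4 would indicate under-reading. Dose the spike by absorbance, and enter about 2.7 million copies per 0.5 ng in the formula. Some library penalty may remain and push corrected estimates up, perhaps twofold, so treat absolute values as approximate. Seasonal changes within one genome should be more dependable.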